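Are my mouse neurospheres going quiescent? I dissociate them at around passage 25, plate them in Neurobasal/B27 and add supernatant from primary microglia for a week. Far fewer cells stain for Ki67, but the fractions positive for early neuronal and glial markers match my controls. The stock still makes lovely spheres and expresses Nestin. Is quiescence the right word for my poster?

This pattern can arise when cells simply stop dividing, but also when culture conditions prevent a differentiation signal from showing. In human neural stem cells given monocyte-conditioned medium, Neurobasal/B27 can mask lineage changes while Ki67 still drops, and long passaging can erase the glial increase. Spheres and Nestin do not guarantee responsiveness. The evidence comes from a single human line, so you will have to test whether mouse cells behave similarly.

Go back to cells under passage 10 and split them between your present medium and KnockOut DMEM/F-12 plus 2% B27. Give both the same microglial harvest at 5%, 12.5% and 25% for eight days, with matching amounts of medium incubated without microglia. Include something known to differentiate your cells.

Across independent repeats, fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) and inspect the interactions. If the markers stay flat in both media while the inducer works, quiescence becomes worth testing directly. Meanwhile, put "reduced proliferation" on the poster, give the medium and passage, and note that differentiation may be hidden.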